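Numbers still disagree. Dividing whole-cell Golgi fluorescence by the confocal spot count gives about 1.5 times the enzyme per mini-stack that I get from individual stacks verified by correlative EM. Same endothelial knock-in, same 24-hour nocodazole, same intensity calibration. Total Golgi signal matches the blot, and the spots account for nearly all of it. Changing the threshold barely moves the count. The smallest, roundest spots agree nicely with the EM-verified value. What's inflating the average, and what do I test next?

Most likely, many of your spots are pairs of mini-stacks. In endothelial cells, stacks can stay paired even after 24 hours in nocodazole, and they merge regardless of threshold, preserving total signal while lowering the count. If half the spots were pairs, you would get your 1.5-fold excess, and the smallest, roundest ones would still match EM. Pairing may not hold everywhere, so check it in your cells.

First, plot integrated intensity per spot, in units of the EM-verified value, against length. Look for singles near 0.6 μm and doubly bright pairs near 1.2 μm, although size variation may blur these. Short, doubly bright spots may be pairs seen end on.

The decisive test is to return to the correlative EM, pick 30 to 50 spots regardless of appearance, and count the stacks under each through serial sections or tomograms. I would expect about 1.5 stacks per spot. If EM volume is limited, use 3D STED or SIM with a giantin stain, whose rings help distinguish adjacent stacks.

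If the bright spots prove to be single, larger stacks, your verified set was probably biased towards small ones, and the higher average is the better estimate. Enzyme content should then track cisternal volume.

If pairing is confirmed, segment an independent Golgi marker, deconvolve, and assign each spot n = max(1, round(L/l)) stacks, where L is its length and l your EM single-stack length. Divide summed enzyme by summed n, and report your pair fraction. Avoid deriving that correction from the intensity ratio itself, since agreement would then be circular.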